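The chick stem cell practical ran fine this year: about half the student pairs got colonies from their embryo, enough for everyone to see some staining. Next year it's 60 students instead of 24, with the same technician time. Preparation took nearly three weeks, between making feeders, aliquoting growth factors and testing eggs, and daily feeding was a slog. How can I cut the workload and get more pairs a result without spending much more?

I'd stop making each pair's result depend on one embryo. Let everyone dissect, then pool the blastoderms by bench, dissociate gently and give each pair two wells. This evens out poor eggs and damaged dissections, although it also shares contamination, so keep pools to about five pairs and include antibiotics.

- Make feeders once, in a quiet month. Inactivate one large batch, freeze it in session-sized vials and test one. Thaw onto gelatin a day or two before class.
- If you make primary mouse fibroblasts, try the STO line, which is easy to expand and needs no mouse dissections. In FGF2 with the Wnt inhibitors IWR-1 and XAV-939, it also tends to give colonies from far more embryos, though that may not hold in other media.
- Use shared 24-well plates with 0.5 mL per well. Sixty wells plus spares need only about 40 mL per feed, and one plate per bench keeps handling manageable.
- Shorten the culture. Fix at day 3 or 4, before much differentiation, and hold plates in PBS in the fridge until the next session. Alkaline phosphatase is cheap and quick, but needs a brief fixation of a minute or two and is best stained promptly.
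- Feed once, at 48 hours, starting with 1 mL per well if the medium yellows. Students can do this themselves.
- Freeze growth factors as a single-use premix, so that making medium means adding one tube.
- Replace extended egg testing with a fertility check on a dozen from the same flock. Order about three per pair, store them around 15 °C and use them within a week.

Run one pilot plate beforehand to check the reduced feeding and any change of feeder. If your medium relies on FGF2, which fades quickly at 37 °C, also try ovotransferrin, IWR-1 and Gö6983. This combination may raise success and reduce your growth factor bill, but your current recipe is adequate if pooling works.

Finally, have the technician seed a spare plate a few days ahead, so that any pair whose culture fails still has colonies to stain.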